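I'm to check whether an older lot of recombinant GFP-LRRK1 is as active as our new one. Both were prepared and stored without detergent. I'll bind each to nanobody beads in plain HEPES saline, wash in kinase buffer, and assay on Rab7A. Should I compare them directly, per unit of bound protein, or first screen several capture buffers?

Equal protein on beads needn't mean equally well preserved enzyme, because the route there can impair function without affecting yield. LRRK1 from cell lysates is such a case. It comes down well from 1% Triton X-100 but has low activity, so 0.3% CHAPS or 1% digitonin is preferred, despite extracting less Rab7A.

That loss requires exposure to the detergent, however, and neither lot meets any between preparation and assay. There's no Triton to replace, and both lots get identical handling, so I'll compare them directly. I'll use 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C, and normalise to bound LRRK1.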